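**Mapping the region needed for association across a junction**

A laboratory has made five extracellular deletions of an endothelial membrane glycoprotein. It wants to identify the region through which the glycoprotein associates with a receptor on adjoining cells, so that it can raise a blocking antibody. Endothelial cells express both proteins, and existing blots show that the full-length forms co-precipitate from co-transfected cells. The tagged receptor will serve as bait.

Most people would begin by mixing receptor-only cells with cells carrying each deletion. However, the receptor may need glycoprotein in its own membrane before it can capture a copy next door. Every lane could then be blank, whichever region was deleted, and neither crosslinking nor replication would supply what was missing. Establish a working full-length assay before mapping.

1. Check the host line for endogenous glycoprotein, including low expression.
2. Make HA-tagged and Myc-tagged glycoprotein, placing the tags on the cytoplasmic side and sparing binding motifs. Reserve Myc for the neighbours, and use it on all the deletions.
3. Prepare the essential comparison: receptor-only cells with Myc neighbours, and **receptor-plus-HA-glycoprotein cells with Myc neighbours**. Keep receptor and Myc levels comparable.
4. Prepare two controls for the second mix. Omit receptor from one, and use empty-vector neighbours in the other.
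5. About 24 hours after transfection, trypsinize and combine the populations, then co-culture for 48 hours. Also grow and lyse the second mix's populations separately, and pool their lysates.
6. Precipitate the receptor, and blot inputs and precipitates for receptor, HA and Myc. Only Myc specifically reports capture from another cell.
7. Divide Myc signal by recovered receptor. Require a value above the empty-vector and pooled-lysate controls, with a clean receptor-free lane.

If only the second mix works, include full-length HA-glycoprotein in the receptor cells throughout the mapping. If both work, the simpler mix will serve. If neither works, association is undetected under these conditions and the deletions cannot be interpreted.

Next, substitute each deletion in the neighbours, confirm that it reaches the surface, and compare its ratio with the full-length value. A required region need not touch the receptor, because one glycoprotein might bridge to another. Evidence for this same-cell requirement is thin and its frequency is unknown, so let the full-length comparison decide the design.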